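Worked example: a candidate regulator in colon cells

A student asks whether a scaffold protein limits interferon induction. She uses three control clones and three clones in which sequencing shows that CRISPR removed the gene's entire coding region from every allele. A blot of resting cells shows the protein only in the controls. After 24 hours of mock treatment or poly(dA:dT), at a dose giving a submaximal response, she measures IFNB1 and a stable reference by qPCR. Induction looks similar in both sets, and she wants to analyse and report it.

The natural first move is to compare IFNB1 induction between the two sets of clones, relying on the validation already done. Here that is correct.

Validation at rest can mislead when a gene is silenced by shRNA. The gene remains intact, and stimulation may restore its transcript within a day, even without affecting control cells. Although evidence for this is limited, such experiments call for measuring the target at harvest and changing to a method independent of RNA interference if it returns. This student's clones have no coding region left to transcribe. No stimulus can restore the protein, so she can proceed with the ordinary analysis.

1. Average the technical replicates, then calculate ΔCq = Cq_IFNB1 − Cq_reference for each sample.
2. For each clone, calculate ΔΔCq = ΔCq_stimulated − ΔCq_mock. Fold induction is 2^−ΔΔCq, provided both assays amplify with close to full efficiency. If mock IFNB1 is undetectable, compare stimulated ΔCq values directly.
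3. Compare ΔΔCq between genotypes, treating clones as the independent units. This tests the genotype-by-stimulus interaction.
4. Plot every clone under both treatments relative to the mean of the mock-treated controls, so that baseline differences and clonal variation are visible.
5. Report the ratio of inductions, 2^−(mean ΔΔCq_deleted − mean ΔΔCq_control), with a confidence interval calculated on the Cq scale and then converted.

A narrow interval around 1 supports the conclusion that losing the scaffold has little effect on IFNB1 induction under these conditions. A wide interval calls for more clones. The submaximal dose makes saturation unlikely, although redundancy or pathway bypass remains possible, as with any deletion. She should describe the result as a response to poly(dA:dT), which can activate RIG-I as well as STING, and report it without further checks on target expression.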